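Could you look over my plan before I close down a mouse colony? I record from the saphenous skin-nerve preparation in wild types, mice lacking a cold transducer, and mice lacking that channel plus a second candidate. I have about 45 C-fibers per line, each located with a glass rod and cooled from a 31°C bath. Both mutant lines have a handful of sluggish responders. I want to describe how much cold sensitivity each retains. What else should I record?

Keep the colony, because all three lines need a second search that uses cold to find the fibers. A class that never appears among n units could still make up about 3/n of the population, which for you is nearly 7%. Sparse, vigorous responders can therefore escape your rod even if they are mechanosensitive. If only one mutant retains them, you would understate its sensitivity and wrongly call the lines alike.

1. Raise the bath to 33–35°C and increase flow for quick rewarming. Your present baseline may hide fibers with thresholds near 31°C.
2. Split filaments until each has C-fiber activity and one to five mechanical fields. Use those to set a gain that reveals small spikes.
3. Move a 1 cm³ ice cube slowly just above the corium, never touching it. Listen for immediate, brisk firing that ends soon after withdrawal.
4. Ring the spot, confirm a single unit, let it rewarm, and cool it to about 7°C over 60 seconds.
5. Probe it mechanically, since ice finds both nociceptors and pure thermoreceptors.
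6. Log all filaments, including negative and multi-unit ones, and report positives divided by filaments tested. Budget at least 100 per mutant, as only a few may be positive, and search wild types comparably.

For each unit, measure spike count, peak rate, threshold and static fraction, meaning near-plateau spikes divided by all spikes. Take that window from your temperature trace, for example seconds 16–60.

Calculate the percentage of responders only from rod-found units, all of which must be cooled. Ice favors strong responders, so plot the samples separately before pooling any response measures. Also collect rod-found units at the new baseline, or you will confound search method with holding temperature.

If one line seems to lack a class after comparable effort, the small counts make that only suggestive. Check it by blocking the candidate channel in the line that retains those fibers.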